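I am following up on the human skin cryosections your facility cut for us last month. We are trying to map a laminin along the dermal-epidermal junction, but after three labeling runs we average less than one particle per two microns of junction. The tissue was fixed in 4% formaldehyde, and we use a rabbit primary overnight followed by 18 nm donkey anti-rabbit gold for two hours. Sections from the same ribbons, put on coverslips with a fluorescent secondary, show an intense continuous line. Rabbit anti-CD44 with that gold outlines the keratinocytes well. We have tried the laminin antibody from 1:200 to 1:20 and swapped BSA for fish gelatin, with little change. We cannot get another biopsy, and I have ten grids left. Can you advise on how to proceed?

The likeliest problem is that 18 nm gold cannot enter the dense basement membrane. Your fluorescence shows that the primary binds, and CD44 shows that the gold works on an accessible target. I would add an unconjugated goat anti-rabbit IgG bridge, followed by 12 nm anti-goat gold. The bridge may reach buried primaries and give the gold more accessible binding sites.

1. It may not help every target, so titrate it on expendable skin first, with no-primary and no-bridge controls. Block with 2% IgG-free BSA and avoid goat serum, which this gold binds.

2. Use two grids for a pilot, one with primary at 1:50 overnight and one without. Apply the bridge for two to three hours, starting at your fluorescent secondary's concentration, then gold at about 1:15 for two hours, washing after each. Fix in 2% glutaraldehyde and rinse in distilled water before contrasting.

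3. If the junction labels well and the control is clean, label four more and keep four in reserve.

4. If labeling stays sparse, give one grid a fluorescent secondary. A dark junction points to a difference between your grid and coverslip protocols. A bright one would let you correlate fluorescence with EM of that grid, although with less precise localization.

The bridge adds up to 10 to 15 nm between epitope and particle. If you need finer mapping, or it fails, try ultrasmall gold or 1.4 nm Nanogold Fab' anti-rabbit at about 1:50 for two hours, silver enhanced to roughly 10 nm. Time the enhancement on spare sections and check your grid metal, since copper interferes.

If enhancement isn't practical, 5 nm protein A gold is the next best choice. Please also ask the facility whether your block remains in liquid nitrogen, as it could provide many more sections.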